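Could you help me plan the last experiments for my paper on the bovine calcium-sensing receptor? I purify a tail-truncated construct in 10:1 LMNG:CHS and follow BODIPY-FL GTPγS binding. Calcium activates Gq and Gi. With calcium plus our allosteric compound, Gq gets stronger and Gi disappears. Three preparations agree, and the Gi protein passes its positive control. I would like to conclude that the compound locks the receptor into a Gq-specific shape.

Your most valuable remaining experiment is the same comparison in lipid. Even in LMNG/CHS, a receptor can lose one partner under one ligand condition while everything else works. Your three preparations and your control all used detergent, so they cannot rule this out.

1. Find the temperature at which half the radioligand binding survives 30 minutes, if you have a suitable radioligand, and work well below it.
2. Split one preparation between detergent and 12% bicelles of DMPC:CHAPSO at 2.8:1.
3. In each, test Gq and Gi with neither ligand, calcium, compound, and both, titrating to saturation. Use Dunnett's test against that environment's own baseline.
4. Check both pathways in cells, including the combined treatment and the full-length receptor, since truncation can alter coupling.

Should bicelles bring Gi back, write that its loss depends on the environment. Should it remain missing in lipid and cells, you have support for selectivity. Rescue is not established across receptors, so I cannot predict yours. Until then, write: "Gi activation was undetectable with both ligands in LMNG/CHS, which may reflect the absent bilayer and requires testing in lipid."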